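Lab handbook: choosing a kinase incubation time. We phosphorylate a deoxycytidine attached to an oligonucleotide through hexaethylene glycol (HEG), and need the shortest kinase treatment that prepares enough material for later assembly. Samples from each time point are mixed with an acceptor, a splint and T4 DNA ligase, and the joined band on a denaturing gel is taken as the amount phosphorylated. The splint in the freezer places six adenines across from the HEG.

1. Order a splint with two thymidines opposite the HEG. Two bases fit its typical 19 Å span, whereas six stacked adenines overshoot and leave nearly all phosphorylated material unjoined.
2. If the gap must stay long, use thymidines. They appear to loop out, so six yield tens of times more product than six adenines.
3. Ligate a fully phosphorylated standard alongside the samples, because incomplete capture otherwise looks like incomplete phosphorylation.
4. Divide each sample's joined fraction by the standard's, and choose the earliest time that meets your requirement. This corrects for the remaining capture losses.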